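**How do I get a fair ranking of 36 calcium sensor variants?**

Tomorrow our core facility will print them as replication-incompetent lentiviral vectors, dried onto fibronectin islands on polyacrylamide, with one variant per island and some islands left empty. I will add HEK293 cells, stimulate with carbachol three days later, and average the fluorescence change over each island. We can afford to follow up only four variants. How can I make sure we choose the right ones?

**Best answer:** Your ranking depends on each island expressing one variant, so avoid rinsing before or after seeding. Dried vector largely stays put when undisturbed, but washing can mix neighbours and blur their differences. Gently add cells in complete medium at about 40% confluence, leave the dish still for 30 minutes at room temperature, and incubate it in that same medium. The polyacrylamide already confines growth. Support for this is limited and qualitative, so check what fraction of cells on the empty islands are fluorescent before trusting your top four.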